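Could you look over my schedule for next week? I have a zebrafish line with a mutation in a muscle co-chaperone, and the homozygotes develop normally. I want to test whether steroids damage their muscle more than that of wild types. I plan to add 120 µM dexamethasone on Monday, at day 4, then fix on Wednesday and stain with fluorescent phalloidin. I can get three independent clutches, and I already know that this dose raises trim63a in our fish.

Add an hour of swimming at 39 °C on Wednesday, just before fixation. Otherwise both genotypes may look intact, probably because sedentary larvae rarely pull hard enough to detach weakened fibers.

1. Split each genotype into drug and vehicle, heated and unheated, with at least 20 larvae per group across three independent runs.
2. Try spare larvae first, since the evidence for these conditions is thin. Aim for mild damage in treated wild types and almost none with vehicle. Shorten the heating if larvae die or every group tears badly.
3. Heat the larvae awake, in equal volumes, with a thermometer in the medium. Leave unheated groups at 28.5 °C. Check that mutants swim as much as wild types.
4. Record deaths, anesthetize in 0.2 mg/mL tricaine, and fix promptly in 4% paraformaldehyde at 4 °C for at least 18 hours.
5. Stain, count recoiled fibers blind, and compare classes of 0, 1–6, and 7 or more by chi-square, or an exact test if counts are sparse.

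Tearing in heated mutants given vehicle indicates fragility independent of the steroid. Because warming also stresses proteins, describe your outcome as susceptibility to detachment under heat challenge.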